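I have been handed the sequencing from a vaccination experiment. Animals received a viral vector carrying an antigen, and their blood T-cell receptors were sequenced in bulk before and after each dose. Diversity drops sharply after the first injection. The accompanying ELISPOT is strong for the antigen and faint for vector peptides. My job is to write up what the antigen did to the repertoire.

What would these animals have looked like without the insert? Baseline cannot tell me. An empty vector can lower diversity about as far as a vaccine, perhaps tenfold, though that figure rests on thin evidence and I need our own. The faint ELISPOT is no reassurance. It measures one cytokine against selected peptides, whereas sequencing could also pick up expansions against other particle proteins or producer-cell residues.

So I need empty-vector animals matched for production, dose, route and schedule, sequenced at the same time points. After downsampling to equal depth, I will turn clonotype frequencies p into D = exp(−Σ p ln p) and compare each animal's log10(D_after/D_before) across groups. Only an excess drop counts toward the antigen. If the drops match, the response may still show in V/J usage or the share held by clones above 1%, judged against variation between animals.

If that group is unobtainable, I will write that diversity fell after immunization and that these data cannot separate antigen from vector preparation. ELISPOT goes in separately, as evidence that an antigen response exists.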